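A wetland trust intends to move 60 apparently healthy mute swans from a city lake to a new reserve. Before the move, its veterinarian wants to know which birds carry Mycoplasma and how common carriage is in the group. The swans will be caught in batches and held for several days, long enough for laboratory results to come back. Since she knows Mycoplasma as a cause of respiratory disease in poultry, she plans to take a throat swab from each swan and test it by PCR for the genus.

A positive result requires two things: the bird must carry Mycoplasma, and the swab must collect a detectable amount. If p is the fraction of birds that are carriers and s is the chance that a given site reveals a carrier, then, barring false positives,

expected fraction positive = p × s.

A low result can therefore mean few carriers or a poor site. Testing more swans at the same site cannot separate these possibilities, since it only measures the product more precisely.

The value of s can be very small. In healthy greater white-fronted and taiga bean geese sampled after hunting, most birds are positive at the cloaca, and throat swabs miss nearly all of them, probably because goose mycoplasmas live chiefly in the cloaca and reproductive tract. Live swans may or may not share that pattern, so neither site can be chosen on the strength of the geese.

Now suppose both sites are swabbed in the same birds. The carriers are the same for both sets of swabs, so a difference in yield reflects detection. This gives the procedure.

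1. Take separate throat and cloacal swabs from the first 15–20 swans.
2. Test each with the same genus-specific 16S rRNA PCR, including positive, negative and inhibition controls.
3. Count the birds positive at both sites (B), at the cloaca only (C) and at the throat only (T).
4. Of the B + C + T carriers found, throat sampling alone would lose C, and cloacal sampling alone would lose T. If the cloaca finds carriers and T is zero or very small, continue with cloacal swabs. Otherwise, including when every swab is negative, continue with both.
5. Report positive birds divided by birds tested as detected carriage, since a carrier missed at both sites enters none of the counts.

The veterinarian should catch a first batch of 20 swans, swab both sites, and let those counts decide how she samples the remaining 40.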